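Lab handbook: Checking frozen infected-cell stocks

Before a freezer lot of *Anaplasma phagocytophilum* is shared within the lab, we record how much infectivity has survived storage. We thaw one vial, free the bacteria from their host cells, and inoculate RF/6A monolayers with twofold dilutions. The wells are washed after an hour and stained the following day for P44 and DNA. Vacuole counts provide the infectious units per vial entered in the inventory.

1. Add chloramphenicol to 105 µM (34 µg/ml) at 16 h after inoculation. Vacuoles start discharging bacteria around 18 h, and this requires bacterial protein synthesis.
2. Leave the drug on until fixation at 24–26 h. Otherwise, original vacuoles disappear and secondary ones form, making a lot look roughly fourfold weaker by 26 h.
3. Count full vacuoles. They never merge, so each represents one infectious unit.
4. For unfamiliar strains, transfer hourly supernatants onto fresh cells and schedule treatment two hours before infectivity first appears, because these timings rest on one strain.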